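Three cysteines hold the iron-sulfur cluster in a certain enzyme. Remove one, and after chemical rebuilding the enzyme can still work surprisingly well, probably because surplus iron and sulfur fill the damaged site. You might wrongly dismiss that cysteine. An intended shutdown, in other words, needn't be a complete one.

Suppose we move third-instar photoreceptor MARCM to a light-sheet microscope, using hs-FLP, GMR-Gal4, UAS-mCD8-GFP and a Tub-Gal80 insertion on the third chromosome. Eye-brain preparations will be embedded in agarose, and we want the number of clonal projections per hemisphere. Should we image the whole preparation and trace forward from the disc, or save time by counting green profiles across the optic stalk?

The shortcut trusts a shutdown to be total, so any surviving activity will be misread. With Gal80 in place of the cysteine substitution and fluorescence in place of catalysis, we would count too many projections, a serious error when clones are few.

With FRT19A stocks, Bolwig's nerve, the larval optic nerve, stays green despite Tub-Gal80, so even clone-free stalks carry one labeled bundle into the brain. We don't know why, and should suspect it with our insertion too. Check unshocked larvae of the full genotype for that bundle. Then image disc, stalk and lobe together, set the nerve aside, and count only axons that begin at green cell bodies in the disc.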